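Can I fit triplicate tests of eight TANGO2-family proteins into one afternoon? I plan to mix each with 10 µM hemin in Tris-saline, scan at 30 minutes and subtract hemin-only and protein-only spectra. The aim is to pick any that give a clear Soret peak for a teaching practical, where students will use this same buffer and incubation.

Best answer: Free hemin's own absorbance would be the obvious worry, but your subtraction covers it. A single early reading also tends to lump slow performers with incapable ones. Indeed, a TANGO2-family protein can need more than four hours to show a peak without reductant, so some of your blanks may be binders.

That does harm only when late and never would lead to different decisions. Your students get 30 minutes in this buffer, so you would reject both.

Go ahead with one afternoon. Start the 24 mixtures three minutes apart, slotting in their controls, and scan each at its 30-minute mark. Keep any protein with a clear peak near 412 nm in all three replicates, and list the rest as unsuitable for the practical.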